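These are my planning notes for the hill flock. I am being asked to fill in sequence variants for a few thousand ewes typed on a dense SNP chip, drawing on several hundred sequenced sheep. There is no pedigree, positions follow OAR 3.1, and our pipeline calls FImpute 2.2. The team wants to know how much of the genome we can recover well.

Imputed genotypes come from matching each ewe's chip markers to reference haplotypes and copying across the variants between them. Success therefore varies from place to place, and a strong average can cover several dreadful megabases.

My first concern is getting output at all. This version on this assembly can halt on chromosome 10 with normally filtered data, and it finishes without 70–74 Mb. Eagle followed by Minimac3 would run the chromosome whole, but still imputes that stretch very badly. Its R² filter, keeping values above 0.4, would also cost about two-thirds of missense variants overall.

To answer the team, I'll treat successive fifths of the sequenced sheep as chip-only animals, absent from the reference. Each off-chip variant gets a correlation between its inferred and actual genotypes, and each non-overlapping megabase gets a mean. If thin marker coverage is behind a low score, the variants there could be perfectly real, and I won't delete a region merely for odd density.

I'll stay with FImpute, log that one segment as unimputed, and keep the rest, tagging windows that trail at around 0.7 or lower.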